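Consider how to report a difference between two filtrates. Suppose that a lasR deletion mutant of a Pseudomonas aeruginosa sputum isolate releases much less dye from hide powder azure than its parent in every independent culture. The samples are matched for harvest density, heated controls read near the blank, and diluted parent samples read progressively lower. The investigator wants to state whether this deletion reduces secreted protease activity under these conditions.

The interpretation of an assay depends on the direction in which it can mislead. In some clinical backgrounds, hide gives similar readings for a parent and its lasR mutant although casein and elastin degradation have fallen sharply. This unexplained fault is a failure to detect a loss. An unchanged hide reading would therefore call for one of those other substrates.

Here the mutant reads clearly and repeatedly lower, so the loss has been detected. Density matching accounts for differences in growth, the heated controls support an enzymatic source for the signal, and the dilutions show that the reading follows activity. No second substrate is needed to accept the decrease.

Analyze the data in the ordinary way. Subtract the blank, express each mutant reading relative to its parent, and summarize the ratios and their spread across independent cultures. The conclusion applies to this isolate and these conditions, and does not validate hide for other isolates. The investigator should report that deleting lasR reduces hide-degrading activity in this strain.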